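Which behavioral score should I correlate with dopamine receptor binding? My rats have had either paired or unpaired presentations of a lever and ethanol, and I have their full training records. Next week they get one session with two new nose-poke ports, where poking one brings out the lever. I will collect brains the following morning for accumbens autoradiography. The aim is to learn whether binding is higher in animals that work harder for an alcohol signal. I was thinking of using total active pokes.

Postpone tissue collection until you have run about four daily tests, and build the score from that series. An ethanol cue's reinforcing effect can be missing from the opening session and show up on only some subsequent days, sometimes just in sign-trackers. You could otherwise end up relating binding to general poking, with no chance to retest.

First, use the training records to mark the sign-trackers, meaning the animals that engaged the lever. Write down your comparisons and score now, for example active minus inactive pokes averaged over all four tests, with daily values secondary.

A day after training ends, swap the fluid port for the nose-poke ports. Optional habituation should deliver neither lever nor ethanol, and its counts can help balance side assignments. No best length is known, so pilot one that lowers poking without abolishing it.

Then begin the four ethanol-free sessions. Active pokes one through three each earn the lever for 2.5 seconds, and later ones earn it on variable-ratio 2. The other port has no consequence. Time 30 minutes from the first active poke, and remove any rat that makes none in an hour.

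Next, ask whether active minus inactive pokes is larger in paired than unpaired animals. Fit group, port and session together, contrast sign-trackers with the remaining paired rats, and adjust for multiplicity. Look at both ports daily, because averaging can dilute a passing preference. Lever contacts measure attraction and cannot substitute for this check.

Finally, correlate your score with binding within groups, since pooling can inflate the relationship.

Habituation is no shortcut, as test one can still be null afterwards. Curiosity about the ports is only a possible cause, alongside slow response learning. Nor is the delay known to be general: it comes from one laboratory, and others using food usually need just one session, with no habituation reported. Confirm your own time course before taking brains.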